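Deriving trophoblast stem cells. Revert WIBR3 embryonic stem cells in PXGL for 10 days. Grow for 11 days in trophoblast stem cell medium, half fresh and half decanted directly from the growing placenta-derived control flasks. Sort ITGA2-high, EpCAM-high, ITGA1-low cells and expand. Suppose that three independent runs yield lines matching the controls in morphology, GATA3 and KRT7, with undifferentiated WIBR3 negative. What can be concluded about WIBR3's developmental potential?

Let's start with what conditioned medium normally relies on. It classically comes from growth-arrested feeders and is usually filtered, so it transfers secreted factors without transferring cells that can grow. Ours is decanted straight from proliferating trophoblast stem cells. Those flasks shed live mitotic cells and small clumps, which we then pour into their ideal medium.

Would enough come across? As a rough estimate, with daily doubling, a hundred cells at the first feed could become 200,000 in 11 days, and each feed adds more. Our sort then selects exactly their phenotype. They would match the controls in morphology, GATA3 and KRT7 because they are the controls. All three runs share this route, and negative undifferentiated WIBR3 cannot reveal it.

Naive cells can form trophoblast, so real conversion may also be occurring, but the lines could easily be mixed or largely placental.

We therefore can't yet conclude anything about WIBR3's potential from these lines. We should STR-profile each against WIBR3 and the placental donor, checking for mixtures, and repeat with fresh medium or 0.22 µm-filtered conditioned medium. Only trophoblast lines carrying the WIBR3 genotype would support conversion.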